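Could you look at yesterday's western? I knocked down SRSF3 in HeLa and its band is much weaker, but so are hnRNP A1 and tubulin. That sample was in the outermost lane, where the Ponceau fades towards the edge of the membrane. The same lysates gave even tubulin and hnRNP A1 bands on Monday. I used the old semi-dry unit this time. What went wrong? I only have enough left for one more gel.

From your description, this is almost certainly poor transfer at the edge of the membrane. The Ponceau fades there, all three proteins dropped together, and the same lysates were even on Monday. The old semi-dry unit probably has uneven contact or a worn electrode, or the stack dried at that edge. Your lysate is probably fine, but this blot can't tell you how well SRSF3 was knocked down.

A short load or leaking well is the runner-up. Fading that crosses lane boundaries points to transfer, whereas one uniformly weak lane suggests loading. If you kept the gel, Coomassie stain it, since extra protein left at that edge would confirm a transfer problem.

Before using the last of your lysate, reprobe Monday's membrane for SRSF3 if you still have it. At about 20 kDa, it runs well below hnRNP A1 and tubulin, so you shouldn't need to strip, provided that region was kept.

If you do need the last gel, I would do this:

- Go back to Monday's apparatus or use a wet tank. If the old unit is your only option, clean the plates and test it first with expendable lysate in every lane.
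- Run control and knockdown side by side in the middle of a 12% or gradient gel, with sample buffer in the empty wells. Load the same amount as on Monday and keep the dye front on the gel.
- Use a 0.2 µm membrane to retain SRSF3, soak the papers thoroughly and roll out bubbles. For wet transfer, use 100 V for about an hour in cold Towbin buffer with 20% methanol.
- Image the Ponceau before blocking, and probe for SRSF3 first.

If SRSF3 is down with even Ponceau and tubulin, your knockdown worked. Normalize to total protein or tubulin rather than hnRNP A1, since splicing factors often regulate one another.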